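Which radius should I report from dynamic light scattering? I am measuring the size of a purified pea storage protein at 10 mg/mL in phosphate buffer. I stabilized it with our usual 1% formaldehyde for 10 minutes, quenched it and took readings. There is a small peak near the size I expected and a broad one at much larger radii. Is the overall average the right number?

Prepare a new sample without 1% formaldehyde. That cell fixation dose can clump isolated proteins in 10 minutes, and clumps dominate light scattering, so your average may describe the treatment. Measure untreated protein first. If it needs stabilizing, give it 30 minutes with newly dissolved 1 mM BS³ in phosphate near pH 7.4, followed by 20-50 mM Tris, pH 8. Formaldehyde at 0.1% is a second choice, largely preserving shape for about 20 minutes. These conditions come from a narrow range of proteins, so confirm that your size distribution stays like the untreated one.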